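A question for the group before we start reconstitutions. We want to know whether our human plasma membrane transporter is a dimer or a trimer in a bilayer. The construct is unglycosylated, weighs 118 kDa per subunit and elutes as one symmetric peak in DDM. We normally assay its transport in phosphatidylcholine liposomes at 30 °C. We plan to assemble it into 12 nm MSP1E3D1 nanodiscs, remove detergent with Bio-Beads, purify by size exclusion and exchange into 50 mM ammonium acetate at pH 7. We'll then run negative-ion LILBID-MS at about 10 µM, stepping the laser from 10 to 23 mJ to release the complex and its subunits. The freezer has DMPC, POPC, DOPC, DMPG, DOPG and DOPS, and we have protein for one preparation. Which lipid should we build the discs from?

The oligomeric state will be interpreted alongside transport measured in phosphatidylcholine at 30 °C, so any way in which the discs depart from those liposomes could change the answer. DMPG, DOPG and DOPS are tempting because anionic lipids might help the signal in negative-ion mode. However, LILBID releases ions from aqueous droplets and does not require an anionic bilayer. A wholly charged surface could also alter subunit contacts, and nothing stated shows that the transporter works in one. A possible gain in signal does not justify that uncertainty with a single preparation.

Among the phosphatidylcholines, DMPC makes well-behaved discs, but its short chains give a thinner bilayer than a plasma membrane protein normally occupies. Its transition near 24 °C also means that discs handled at room temperature may be less fluid than liposomes at 30 °C. POPC and DOPC both stay fluid and have suitable thickness. POPC is closer to typical human membrane phospholipids and assembles reliably with MSP1E3D1. It lacks cholesterol and anionic headgroups, but phosphatidylcholine already serves for the transport assay.

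Lipid retained on the released complex could matter if it blurred the candidate masses. The dimer and trimer are 236 and 354 kDa, however, and there are no glycans to broaden them. At about 760 Da per POPC, bridging that gap would take roughly 155 lipids, and stepping up the laser should strip lipid and scaffold while revealing the subunit series. Scaffold adducts, typically about 30 kDa each, need assigning whichever lipid is used.

Space could be tight if a trimer has many transmembrane helices, but subunit mass alone does not establish that, and changing lipid would not enlarge the disc. Chance capture of separate complexes is likewise governed mainly by the assembly ratio. The symmetric DDM peak suggests uniform starting material, although it does not identify the oligomer.

Build the discs from POPC, with a severalfold excess of discs over transporter complexes to limit chance capture. Confidence is high that this is the best of the available lipids, and moderate that one preparation will yield a decisive spectrum.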